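The satiety ratio is meant to measure how well food holds off a rat's next meal: the wait divided by the grams eaten. I hadn't appreciated that it sets both baseline waiting and leftover gut contents to zero. The latest meal gets all the credit, so small meals look unduly filling.

I also read about fitting a strongly beneficial mutant's spread in continuous culture with a model of discrete generations. The curve fits, but timing errors inflate the estimated mutation rate. Which omitted process matters most is unknown. In both cases, something decided beforehand distorts the number being estimated.

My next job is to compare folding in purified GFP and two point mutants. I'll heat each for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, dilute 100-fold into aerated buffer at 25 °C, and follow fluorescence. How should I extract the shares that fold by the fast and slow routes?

Asking for two shares already fixes what the signal contains. Anything else will be credited to those two, as leftover food is to the meal and mistiming to mutation. My likely leftover is immature protein, which must fold and then oxidise its chromophore. Even without deliberate reduction, this apparently supplies 10–20% of recovery. Two exponentials should therefore make slow folding look too slow.

So I'll record for over three hours, sampling at least every 25 seconds initially, and fit three exponentials with the third rate free, expecting about 0.02 min⁻¹ for GFP. For each protein, I'll also denature with 5 mM dithionite, dilute into buffer without it, and fit the reoxidation rate. Where that matches the third rate, I'll report the third phase as maturation and calculate folding shares from the first two amplitudes only.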